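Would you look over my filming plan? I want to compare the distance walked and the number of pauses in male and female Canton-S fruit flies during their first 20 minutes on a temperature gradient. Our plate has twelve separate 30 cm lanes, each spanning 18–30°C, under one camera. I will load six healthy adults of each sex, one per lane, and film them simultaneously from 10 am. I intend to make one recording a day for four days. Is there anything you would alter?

Your timing is right for this question. Twenty-minute trials become a liability when flies wait their turn for one lane and only a final preferred temperature is wanted. The session then drags on while Canton-S preference rises with the time of day. In that situation I would use three-minute readings, which closely match the 10–20 minute average for individual Canton-S adults on a 30 cm gradient.

Your twelve lanes run simultaneously, at the same hour each morning, so neither sex is tested later than the other. You also use the entire recording, because distance and pauses over 20 minutes are the measurements you want. Stopping early would discard most of your data.

Equilibrate the plate for 10 minutes, keep illumination and room conditions constant, and alternate the sexes across lanes, swapping their positions each day. Track every fly, apply one definition of a pause throughout, and compare the sexes with recording day included in the analysis. Go ahead and film the full 20 minutes on all four mornings.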